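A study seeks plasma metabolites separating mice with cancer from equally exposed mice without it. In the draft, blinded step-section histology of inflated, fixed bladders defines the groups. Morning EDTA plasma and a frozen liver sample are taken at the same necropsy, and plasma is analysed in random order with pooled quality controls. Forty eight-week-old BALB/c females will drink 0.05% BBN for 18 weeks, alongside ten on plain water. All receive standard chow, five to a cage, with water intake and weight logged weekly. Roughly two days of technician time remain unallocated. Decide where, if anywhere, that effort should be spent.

The comparison depends on the exposed mice dividing into those with cancer and those without. Females tend to develop BBN bladder tumours more slowly than males, so a mixture at 18 weeks is plausible, and two technician days could not pilot the incidence anyway. Blinded step sections of inflated bladders should catch small lesions. Randomised runs with pooled controls cover analytical drift, morning collection limits circadian variation, and the logs will reveal weight loss or large differences in intake between cages.

What troubles me is that a clear bladder is being taken to mean a cancer-free mouse. BBN acts through a metabolite carried in urine, which bathes the urothelium of the renal pelvis and ureters before it reaches the bladder. Tumours can arise at those sites too, and susceptibility varies with strain and sex, so I cannot assume that BALB/c females will confine their disease to the bladder. Plasma reflects the whole animal. A mouse with a renal pelvic carcinoma and a clear bladder would enter the comparison group carrying both a tumour signal and, if obstructed, the metabolites retained by an impaired kidney. That could erase real differences or create misleading ones.

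I do not know how many animals would be affected, but nothing in the draft would reveal them. The frozen liver cannot, and the ten water controls only help distinguish the effects of exposure. Once the carcasses are discarded, the labels can never be corrected, whereas removing the upper tract adds only minutes to each necropsy.

I would spend the two days collecting and fixing both kidneys and ureters from every mouse, and sectioning through the pelvis and ureter for the same blinded reading, starting with exposed animals whose bladders show no cancer. Any mouse with an upper tract carcinoma should join the cancer group, with its site recorded, and only those clear at both levels should count as cancer-free. If no upper tract cancers appear, the bladder-based groups stand.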